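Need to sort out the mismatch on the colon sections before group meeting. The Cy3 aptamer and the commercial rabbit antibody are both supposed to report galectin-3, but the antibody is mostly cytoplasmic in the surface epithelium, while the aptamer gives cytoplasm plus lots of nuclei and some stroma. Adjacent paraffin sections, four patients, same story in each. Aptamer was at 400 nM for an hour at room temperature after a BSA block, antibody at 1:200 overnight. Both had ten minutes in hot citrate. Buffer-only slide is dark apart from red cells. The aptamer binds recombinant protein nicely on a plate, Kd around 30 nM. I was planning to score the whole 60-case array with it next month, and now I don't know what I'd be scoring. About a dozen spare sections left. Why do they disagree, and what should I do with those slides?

The extra signal is probably nonspecific binding, since 400 nM is high and BSA won't stop DNA sticking to nuclear proteins. However, galectin-3 does occur in nuclei and stromal cells, so the antibody could be underreporting.

Use six slides to compare aptamer and Cy3 scramble at 25, 100 and 400 nM, adding 0.1 mg/ml each of salmon sperm DNA and dextran sulfate to both block and probe. Nuclear staining with the scramble indicates sticking.

Use two for an antibody against a different galectin-3 epitope, which would support real nuclear signal if it matches the aptamer. Keep four to confirm the best condition across patients.

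Score the array with the aptamer only if the scramble is dark and an antibody corroborates it. Otherwise, use the antibody. For group meeting, call the extra staining unvalidated.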